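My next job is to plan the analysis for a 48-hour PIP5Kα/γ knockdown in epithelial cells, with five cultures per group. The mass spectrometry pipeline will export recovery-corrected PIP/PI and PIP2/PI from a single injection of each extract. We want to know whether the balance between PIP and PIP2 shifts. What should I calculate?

Both exports rest on a reference that treatment might move, which can fabricate a change. Exon arrays show false splicing in this way when the whole-gene change used for correction is overestimated. This knockdown can indeed lower PI, inflating both values and hiding a loss of PIP2 per cell.

To mislead me, though, PI must survive into the final quantity. Our question concerns one lipid relative to the other, and (PIP2/PI) ÷ (PIP/PI) is just PIP2/PIP. However far PI falls, it cancels.

I'll take the standard export, calculate that quotient for each culture, compare its logarithm between groups, and report the fold change in PIP2 relative to PIP.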